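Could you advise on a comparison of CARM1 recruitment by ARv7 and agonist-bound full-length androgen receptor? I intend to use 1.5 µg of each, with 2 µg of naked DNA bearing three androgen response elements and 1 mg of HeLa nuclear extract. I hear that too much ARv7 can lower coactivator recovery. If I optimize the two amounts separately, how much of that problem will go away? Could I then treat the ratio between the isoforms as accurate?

Titrate each isoform through the full pulldown and use whichever amount recovers CARM1 best. That is your best bet for avoiding the loss from excess ARv7, but I cannot give you a fraction of the error that it will remove. It is a workable way to choose inputs and has not been shown to yield a more accurate isoform ratio than equal loading.

Your planned 1.5 µg is within the range the full-length receptor tolerates. ARv7, however, recovers less coactivator at around fourfold above its optimum, even with free receptor washed out, and you should expect that optimum to be about an eighth of the full-length one.

First, test ARv7 at 0, 0.0625, 0.25 and 1 µg, and full-length receptor with agonist at 0, 0.5, 2 and 8 µg. The 8 µg point goes beyond what is known to be tolerated. Keep your DNA and extract amounts, incubate with extract for 45 minutes, and wash every tube alike.

Next, blot for CARM1 and remaining receptor. Take the peak input, or the smallest on a plateau. Add points if recovery is still climbing at either end, and verify any drop with another receptor preparation.

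Then compare the chosen inputs in three independent pulldowns, with both isoforms on the same gel each time. Use an antibody to an epitope they share and a loading control that binds the DNA beads regardless of receptor. Give both absolute CARM1 recovery and (CARM1 signal − no-receptor signal) / receptor left after the last wash.

Your proteins will still come from separate preparations, and only one will have ligand. Either could contribute to their different optima, and titration removes neither difference.

Go ahead with unequal amounts, state them alongside the ratio, and confirm any isoform difference by chromatin immunoprecipitation before calling it biological.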